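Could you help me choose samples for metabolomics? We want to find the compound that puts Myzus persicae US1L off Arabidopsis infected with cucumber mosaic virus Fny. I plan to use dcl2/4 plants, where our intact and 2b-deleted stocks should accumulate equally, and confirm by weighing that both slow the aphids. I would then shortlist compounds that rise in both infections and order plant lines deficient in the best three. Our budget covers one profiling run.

Establish which plants deter feeding before you spend that run. In dcl2/4, both viruses slow aphids, but only the deletion virus reproduces the deterrence seen in infected Col-0. Aphids on the mutant with intact virus feed at least as much as controls and fail to recover afterward, which points to possible toxicity. Your shortlist would therefore treat a nondeterrent infection as a deterrent one, and the weights would give no warning.

1. Grow Col-0 and dcl2/4 together, giving each mock, intact and deletion treatments. One batch keeps batch differences out of the host comparison. Verify titers, and freeze tissue from parallel plants in all six groups.

2. Weigh at least 24 one-day-old nymphs per group, and again after five days of feeding. Calculate relative growth rate as (ln final weight − ln initial weight)/5.

3. Transfer all groups to healthy Col-0 and measure growth again. Compare each with transferred aphids from mock plants of its original genotype.

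4. Collect 12-hour electrical penetration graphs from about 15 adults per group. Compare phloem ingestion time with the corresponding mock for the full recording and each six-hour half, because a difference may develop late.

5. Count a treatment as deterrent when it shares the pattern of intact virus in Col-0: slow growth, reduced ingestion and recovery. Do not skip the recordings, since aphids can recover without ever having fed less.

6. Profile the tissue and shortlist compounds that rise above their own mocks in the deterrent groups. Do not require a rise in dcl2/4 with intact virus.

7. Measure each candidate directly, then test whether infection still reduces ingestion in plants deficient in it.

Build the shortlist around intact virus in Col-0 and deletion virus in dcl2/4, and order the deficient lines from that comparison.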